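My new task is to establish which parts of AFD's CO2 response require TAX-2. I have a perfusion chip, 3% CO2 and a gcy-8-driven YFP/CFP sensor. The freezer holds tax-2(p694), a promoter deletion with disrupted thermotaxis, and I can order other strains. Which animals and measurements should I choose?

It's tempting to count that deletion as removal, but incomplete removal can leave real activity. Filtering out a sugar-interconverting enzyme probably lets traces through, and their work gets credited to the enzyme added next. I could likewise credit another pathway with TAX-2's work.

Whatever the explanation, which remains unsettled, p694 does mislead here: the late rise increases in it and disappears in the null, ot25.

I'll order ot25 and image both, with 10–20 animals each. Neither loses the whole response, so the dip, late rise and removal spike each get their own window. Because the null reduces gcy-8 activity, I'll keep and genotype dim cross progeny, expose them longer, and run wild types at matching settings.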